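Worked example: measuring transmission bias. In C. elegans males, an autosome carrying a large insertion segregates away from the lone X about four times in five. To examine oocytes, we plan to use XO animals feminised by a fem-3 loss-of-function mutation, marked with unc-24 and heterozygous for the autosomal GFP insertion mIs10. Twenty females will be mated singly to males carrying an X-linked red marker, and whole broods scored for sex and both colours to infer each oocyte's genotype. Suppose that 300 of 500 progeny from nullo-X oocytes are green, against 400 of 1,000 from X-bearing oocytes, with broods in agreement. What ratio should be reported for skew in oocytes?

Your two classes need to be counted in the same direction. The insertion went away from the X in the 300 green progeny from nullo-X oocytes and the 600 non-green progeny from X-bearing oocytes, giving 60% in each. The unequal totals are expected, because nullo-X oocytes fertilised by nullo-X sperm die. Restoring those gives 1,200 of 2,000, still 60%.

The markers could mislead if mIs10 reduced survival or its fluorescence were missed. Either would lower the green fraction in both classes, however, whereas yours sit symmetrically around 50%, so neither explains the skew.

The fem-3 background deserves a thought, since it might affect segregation or, through its maternal effect, feminise some XO offspring and cause misclassification. Substantial feminisation would move red males into the X-bearing class and disturb the expected 1:2 totals, which you match exactly. As for meiosis, fem-3 acts in sex determination, and these females make functional oocytes. A general segregation defect would also not readily send the insertion preferentially away from the X. There is no particular reason to attribute the bias to this mutation or the unc-24 marker.

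I would report a skew of 1.5:1, or 60% segregation of mIs10 away from the X, in oocytes of fem-3 XO females, with a rough 95% interval of 1.35 to 1.67. This is in the same direction as the roughly 4:1 skew in males, but weaker. The odds ratio of 2.25 counts the same bias twice and is not the comparable figure.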